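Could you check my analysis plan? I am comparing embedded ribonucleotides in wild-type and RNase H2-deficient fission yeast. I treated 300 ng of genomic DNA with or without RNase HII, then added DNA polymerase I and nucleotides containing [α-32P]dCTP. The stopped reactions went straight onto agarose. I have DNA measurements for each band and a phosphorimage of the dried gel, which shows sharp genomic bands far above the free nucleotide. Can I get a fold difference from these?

Yes, you can quantify the gel you have. Direct loading becomes a problem with certain fluorescent nucleotides, such as CF680R-dUTP, whose stocks contain fluorescent impurities that travel with genomic DNA. Those reactions need a P30 spin column first. Your label is phosphorus-32 and your image records radioactivity, so that source of false signal is absent.

1. Confirm that the exposure has not saturated any genomic band.

2. Draw equal boxes around the bands and subtract the local lane background.

3. Divide each intensity by the amount of DNA in that band.

4. For each strain, subtract the normalized value without RNase HII from the value with it. This removes labeling at nicks that were already present.

5. Divide the mutant's net value by the wild type's, and estimate the uncertainty from independent cultures.

Mixtures of the two DNAs at constant total mass will show whether the response is linear. Report the result as relative ribonucleotide content, because the polymerase can add several labeled nucleotides at each nick.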